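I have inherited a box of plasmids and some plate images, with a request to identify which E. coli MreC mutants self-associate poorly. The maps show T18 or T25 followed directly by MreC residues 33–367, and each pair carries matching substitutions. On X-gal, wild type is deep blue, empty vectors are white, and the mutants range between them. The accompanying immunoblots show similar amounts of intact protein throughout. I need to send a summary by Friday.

A two-hybrid signal reflects where the fusions sit as well as how tightly they bind. With its membrane anchor attached, a periplasmic domain can look fully positive even after a mutation has weakened it. If these were full-length clones, I would distrust the blue mutants and rebuild them as cytoplasmic domains.

These inserts begin at residue 33, though, and the transmembrane helix spans residues 14–35. Essentially all of it is missing, and nothing in the maps supplies an export signal. The fusions are already cytoplasmic, so an anchor cannot be masking anything. I have no recloning to do.

I can score the images in the ordinary way, comparing each mutant with wild type on its own plate and calling the signal similar, reduced, or undetectable. The controls give me both ends of that scale, and the blots argue against degradation.

Friday's summary will list the pale and white mutants as weakened in this assay. I will keep the calls qualitative and leave their effects on cell shape as a separate question.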